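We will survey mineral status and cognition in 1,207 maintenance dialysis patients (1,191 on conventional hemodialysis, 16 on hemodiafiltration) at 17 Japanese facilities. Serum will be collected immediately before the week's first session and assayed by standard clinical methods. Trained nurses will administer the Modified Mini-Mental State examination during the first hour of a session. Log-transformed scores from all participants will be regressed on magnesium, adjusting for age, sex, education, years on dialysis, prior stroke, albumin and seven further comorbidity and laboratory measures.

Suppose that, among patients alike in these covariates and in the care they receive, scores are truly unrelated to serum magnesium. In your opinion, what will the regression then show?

The supposed lack of association holds among patients receiving the same care, yet the model doesn't adjust for care. So I need to ask whether any difference in treatment moves both magnesium and scores enough to produce a slope.

Hemodiafiltration comes to mind first, because it clears solutes differently and its recipients may be selected for characteristics related to cognition. But they are only 16 of 1,207 patients, or 1.3%. Even if they differed by a full standard deviation in both magnesium and log score, pooling would induce a correlation of roughly 0.013, against sampling noise of roughly 0.03. They would have to be extreme on both measures to matter. That seems unlikely, since magnesium is a small ion that moves towards the dialysate concentration under either treatment.

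Facility is the other candidate, since it affects everyone. Sites could differ in prescribing magnesium laxatives and in how their nurses score the test. To bias the slope, though, the sites with higher magnesium would also need systematically higher or lower adjusted scores. Standard Japanese dialysates have very similar magnesium concentrations, and blood is drawn at the same point in the week everywhere, so I expect most magnesium variation to lie between patients within a site. Nothing here suggests that the remainder tracks scoring habits. Clustering could make ordinary confidence intervals somewhat narrow, which adding facility to the model would check, but it gives me no reason to predict an association in either direction.

I expect the regression to show a magnesium coefficient close to zero, corresponding to a score ratio near one per unit of magnesium, with a confidence interval that most likely includes no association. Removing the 16 hemodiafiltration patients should leave that result practically unchanged.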